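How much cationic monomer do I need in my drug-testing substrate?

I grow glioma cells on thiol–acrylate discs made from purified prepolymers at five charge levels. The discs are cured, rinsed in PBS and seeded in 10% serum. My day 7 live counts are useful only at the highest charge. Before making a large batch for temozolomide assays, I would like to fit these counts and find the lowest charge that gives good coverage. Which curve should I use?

Hold off on fitting, because the minimum could be zero. Briefly rinsed gels can suppress colonization even when their prepolymers were purified, probably through leftover solvent or unbound polymer. Strong charge masks this, so your curve may locate the charge needed to overcome your processing.

Recast every formulation, including the neutral one. Dialyze some cured discs for several days in plenty of water, changed daily, then give them one hour in 70% ethanol. Prepare rinse-only and ethanol-only discs for the same seeding day. Wash everything three times in sterile PBS, equilibrate in medium for one hour at 37°C, and seed beside plastic controls.

Plot live density against charge for each treatment at days 3 and 7. Even a tenfold gap can close as neutral gels recover. Extend dialysis until neutral counts plateau, and choose your formulation from that curve.

Before scaling up, recheck stiffness, swelling and cell shape, since esters can hydrolyze and cells may remain rounded despite good counts. Evidence across cell lines is lacking, so let your own comparison decide.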